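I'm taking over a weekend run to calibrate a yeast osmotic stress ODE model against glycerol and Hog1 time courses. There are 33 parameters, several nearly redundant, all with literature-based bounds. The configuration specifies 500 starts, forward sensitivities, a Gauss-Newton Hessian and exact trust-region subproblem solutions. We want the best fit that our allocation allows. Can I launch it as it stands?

One pairing stands out: the steps are exact, but the curvature behind them isn't. Extra precision spent on a stand-in reproduces its flaws more faithfully, and needn't bring me closer to the real goal.

With Gauss-Newton as the stand-in, steps may keep delivering only a middling share of their promised decrease, so the radius stays put while integrations pile up. That is probably why exact solving often achieves fewer successful starts per gradient evaluation than solving in the gradient–Newton plane, however cheap the algebra. I could exhaust the allocation and still miss the best fit.

It doesn't turn out that way in every lab, so I'll try both solvers on the same fifty starts first, leaving the bounds alone. I'll count endings within two negative log-likelihood units of the best combined result, and read those counts beside their values per gradient evaluation. I'll also log actual-to-predicted decreases between 0.25 and 0.75, which should be commoner with exact steps if they are dragging. Unless the exact solver comes out clearly ahead, the weekend run will use the two-dimensional subspace.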